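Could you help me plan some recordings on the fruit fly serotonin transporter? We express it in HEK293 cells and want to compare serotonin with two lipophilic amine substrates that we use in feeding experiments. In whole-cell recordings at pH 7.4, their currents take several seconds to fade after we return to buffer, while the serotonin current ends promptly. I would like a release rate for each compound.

Fitting those tails could mistake rebinding for slow release, because lipophilic amines enter cells uncharged, then leak out and reactivate the transporter. Record everything, including serotonin, at external pH 5.5 to limit entry. Buffer washout can mislead even there, so switch from barely saturating substrate directly into saturating blocker within 100 ms, starting with 100 µM cocaine. Fit single exponentials. The entire difference from serotonin may vanish, which indicates rebinding. Results are mixed across labs, so check that your fly transporter tolerates the acid and is blocked quickly, then compare both washouts yourself.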